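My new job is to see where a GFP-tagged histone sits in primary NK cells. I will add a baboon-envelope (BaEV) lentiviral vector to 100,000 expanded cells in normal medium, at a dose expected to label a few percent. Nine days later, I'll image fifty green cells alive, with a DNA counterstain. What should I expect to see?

Fixation can displace proteins, but that won't arise with live imaging.

I do notice that delivery takes place in a fluid never tuned for it, which can leave many cells unreached. For this envelope and cell type, a day in medium thickened to 3 centipoise with methylcellulose gives roughly five to eight times the transduction, possibly by extending receptor contact. I will very likely get fewer green cells than I could.

That would matter if my answer depended on yield. However, I am asking where the protein goes within a positive cell, and even a few percent gives me thousands from which to pick fifty.

I'll use normal medium as planned. I expect a mostly unlabelled culture, in which the green cells show nuclear fluorescence overlapping the DNA stain.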